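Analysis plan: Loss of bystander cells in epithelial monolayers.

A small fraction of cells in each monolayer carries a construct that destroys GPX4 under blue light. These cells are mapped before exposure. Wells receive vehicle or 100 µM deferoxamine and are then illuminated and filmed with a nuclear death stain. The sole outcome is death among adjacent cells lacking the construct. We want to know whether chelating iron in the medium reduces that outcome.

The standard comparison is deferoxamine against vehicle, and we will use it. It misleads when the question concerns the light-triggered cells themselves, which can die despite hours of pretreatment and call for a permeable chelator such as 100 µM 2,2′-bipyridyl. Our outcome covers only bystanders, and deferoxamine readily reaches iron in the medium.

We will therefore plot percent bystander death over time and compare areas under the curves across independent experiments. Because reports from different groups are mixed, we will check that any reduction recurs in each experiment.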